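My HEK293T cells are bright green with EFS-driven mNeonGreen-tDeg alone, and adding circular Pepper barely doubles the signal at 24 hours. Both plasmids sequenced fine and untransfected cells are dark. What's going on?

Most likely you're making mNeonGreen-tDeg faster than the cells can degrade it. EFS is weaker than CMV but can still be too strong in transiently transfected 293T cells, which take up many plasmid copies and replicate any carrying an SV40 origin. Protein that escapes degradation glows without Pepper, leaving little room for an increase.

I'd move the reporter to UbC and compare it with the weaker miniCMV. Both should be much darker without Pepper, but too little expression limits the signal, so UbC is the better first bet. The best choice can vary with the construct and readout time, so test each with and without Pepper, and keep the one with the highest fold change, a nearly dark control and usable signal.

While you clone, titrate the EFS reporter, though less DNA may not be enough. In a 24-well plate, try 100, 30, 10 and 3 ng, each with 350 ng of Pepper plasmid or a control RNA plasmid, and bring the total to 500 ng with empty vector. Include a little red fluorescent protein plasmid so you can find transfected cells when they're dark. Read at 24 and 48 hours, ideally by flow, and compare background-subtracted medians at matched red intensity. If the baseline falls and the fold change rises, it was overload. Your current samples may already show this as a better response in the dimmer cells.

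The second possibility is too little circular Pepper, which would limit the response even after the baseline drops. Circular RNA accumulates over time, so 48 hours and a higher Pepper-to-reporter ratio should help. If they don't, check circularization by RT-PCR across the ligation junction, and confirm that the insert is the tDeg-binding Pepper, since an unrelated dye-binding aptamer shares the name.

Less likely, the degron is blocked by the construct's design, which can happen even when the sequence matches the map. tDeg must be at the extreme C terminus, followed immediately by the stop codon. To test it, give reporter-only cells with the weaker promoter 10 µM MG132 for 4 to 6 hours. A clear rise means degradation is working, while bright cells that don't change point to the fusion.

If the useful expression range proves too narrow, make a low-copy lentiviral line and sort for cells that are dim without Pepper. U2OS cells are also a good option if you're heading toward single-mRNA imaging.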